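A weak response from Medicago roots given the chitin fragment CO8 is easily misread as low sensitivity. In fact, root enzymes chop the fragment into less potent pieces within minutes. The cells encounter less of it than the experimenter added, and so seem less responsive than they are.

A negative test for the drug metronidazole in eggs can mislead too. Over weeks of refrigeration, much of the residue vanishes by an unknown route. Standards added during extraction behave perfectly, since they were never present for the loss.

These cases need not share any chemistry. In each, a quantity is assumed to stay fixed over an interval in which it actually moves.

Exercise

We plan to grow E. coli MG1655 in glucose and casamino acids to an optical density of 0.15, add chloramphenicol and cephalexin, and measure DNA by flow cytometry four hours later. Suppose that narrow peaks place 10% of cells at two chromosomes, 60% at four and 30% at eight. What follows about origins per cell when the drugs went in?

Solution

The mean is 5.0 chromosomes, but four hours separate the moment of interest from the reading, and unblocked reactions can use that time. Origin number, like the dose or the residue, is merely assumed constant. If cells near initiation go on to fire, they leave the lower classes for higher ones, and 5.0 overstates the original number. Narrow peaks are as blind to this as the egg standards, because the extra rounds also finish.

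Chloramphenicol can permit such firing for longer than rifampicin, despite halting translation rapidly. Transcription near the origin probably helps. The excess can be around a quarter, but laboratories disagree, so this is no correction factor. Prompt freezing, which protects eggs, would leave chromosomes unfinished. As with the roots, we need a suitable inhibitor.

Provided division was blocked and forks finished, conclude only that the mean was at most 5.0. Split a fresh culture between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml), for four hours. Report the rifampicin count, and use the ratio of the means to check for an excess.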